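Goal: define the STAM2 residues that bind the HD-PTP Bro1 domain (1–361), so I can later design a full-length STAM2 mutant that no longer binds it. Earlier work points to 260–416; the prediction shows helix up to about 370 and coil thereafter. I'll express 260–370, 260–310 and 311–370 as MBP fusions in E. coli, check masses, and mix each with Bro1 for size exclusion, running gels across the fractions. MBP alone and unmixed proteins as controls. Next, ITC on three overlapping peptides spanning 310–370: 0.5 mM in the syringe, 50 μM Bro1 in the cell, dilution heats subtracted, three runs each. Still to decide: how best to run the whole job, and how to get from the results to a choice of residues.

Your fragments differ from the original region in lacking 371–416, and predicted coil can contain binding motifs. To mislead you, though, that tail would have to sustain binding after the helical site was disabled. Bro1 domains commonly bind short amphipathic helices, so the retained region is the better candidate. Robust binding by 260–370 would support the trim, and testing the eventual mutant in a longer construct covers the remainder.

In size exclusion, MBP alone won't reproduce any self-association of the helical fusions, so judge each mixture against its own unmixed proteins at matching concentrations. MBP and Bro1 are both around 40 kDa, so use a gel that separates them or detect Bro1 specifically. Your controls otherwise handle this comparison, although a weak complex may separate on the column.

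In ITC, subtracting peptide into buffer removes dilution heat, but not heat from Bro1 responding to a pH mismatch caused by residual TFA. That could rival a weak signal, so dissolve peptides in the Bro1 dialysate and check their pH. Concentration errors also differ between peptides, but they are unlikely to turn a binder into a nonbinder. Your concentrations reach a molar ratio of about two and suit a Kd from roughly 0.1 to 10 µM, with weaker binding giving less precise fits.

I would run the plan as written, starting with size exclusion and proceeding with those peptides if 311–370 binds. Take the shortest peptide retaining comparable affinity, or the overlap if two bind, and choose conserved hydrophobic residues on one helical face. Test individual alanine or aspartate substitutions by ITC, with an opposite-face substitution as a control. Then confirm the best one or two in 260–416 and full-length STAM2, checking folding and Hrs binding. Test against Bro1 itself, since STAM2's SH3 domain can separately bind the proline-rich region of full-length HD-PTP.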